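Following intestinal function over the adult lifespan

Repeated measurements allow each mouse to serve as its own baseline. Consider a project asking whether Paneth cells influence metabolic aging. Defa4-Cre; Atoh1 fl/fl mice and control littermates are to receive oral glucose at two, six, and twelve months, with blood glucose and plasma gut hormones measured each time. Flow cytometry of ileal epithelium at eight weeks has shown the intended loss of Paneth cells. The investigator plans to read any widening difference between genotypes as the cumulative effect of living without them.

This design requires the same cells to be missing at every visit, and this cross is unlikely to meet that condition. By roughly six months, expect broad secretory loss in the small intestine, with colonic specification preserved. A late fall in a gut hormone could simply mean that the cells making it have disappeared. The eight-week validation cannot exclude this, so the essential addition is a tissue cohort at every testing age.

First, list the lineages that depend on the deleted gene alongside the driver's intended target. Atoh1 loss puts goblet and enteroendocrine cells at risk as well as Paneth cells.

Second, record predictions for each age and region. Young ileum should show selective Paneth loss, whereas old ileum should consist largely of enterocytes. The colon, which normally has no Paneth cells, should retain colonocytes and goblet, enteroendocrine, and tuft cells. Evaluate ileal tuft cells on their own, as they can arise independently of Atoh1.

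Third, collect mutants and age-matched controls at each visit. Stain for lysozyme, MUC2, chromogranin A, and DCLK1, using the same animal's colon to verify the last three. Compare counts per crypt-villus unit to bracket the transition.

Fourth, label each time point by its actual deficit. Only ages with selective loss support a Paneth interpretation, which should be confirmed by a method that kills recombined cells and thus should leave no mutant clones. Later measurements address what happens when small intestinal secretory cells are lost and colonic ones remain.

The expected progression rests on sparse, qualitative evidence from mice with excess TNF. Its onset is undefined, and its proposed cause, the accumulation of crypts with recombined stem cells, is untested. The tissue cohorts must establish timing and completeness locally. Other drivers, other floxed genes, and short inducible deletions need not behave alike.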